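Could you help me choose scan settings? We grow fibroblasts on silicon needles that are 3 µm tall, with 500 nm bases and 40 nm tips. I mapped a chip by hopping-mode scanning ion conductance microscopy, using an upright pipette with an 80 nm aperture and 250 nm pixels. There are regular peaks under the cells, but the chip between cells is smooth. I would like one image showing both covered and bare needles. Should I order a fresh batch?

Keep this batch, because intact needles could give that image. Their wall angle from vertical is arctan[(500 − 40)/(2 × 3000)], about 4°, and their tips are smaller than both aperture and pixel. Such walls barely obstruct current, so the pipette can reach the floor before meeting its setpoint. Membrane probably widens the covered needles enough to register. Finer pixels would not improve wall sensitivity.

1. Tilt the pipette and its hopping axis to about θ = 33° above the chip, so that the aperture faces the walls more directly.
2. For height H, set hops above H/sin θ, here 5.5 µm, with extra clearance for cells.
3. Expect shadows of H/tan θ, here 4.6 µm, and rotate the chip to see hidden faces.
4. Raw needles will resemble steps. Correct the slope and calculate height as w sin θ + u cos θ, with w pointing back along the pipette and u perpendicular and upward.
5. Measure noise on a calibration grid at that angle, since it may rise.

No critical angle is established, and sideways contact remains possible. Try your settings on a known array, then check shape, spacing and damage by electron microscopy.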